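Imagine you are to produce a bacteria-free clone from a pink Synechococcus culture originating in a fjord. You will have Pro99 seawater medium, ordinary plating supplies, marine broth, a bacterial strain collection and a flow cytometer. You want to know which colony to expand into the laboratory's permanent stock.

**1. What should you establish before plating?**

Find out whether heterotrophs are present. Inoculate marine broth beside a sterile-medium control, and use cytometry to seek SYBR Green-stained cells without chlorophyll. If there are none and the broth remains clear for three days, you need only clone, and pour plates suffice if the strain forms colonies unaided. Otherwise, make sure heterotrophs are under 50% of cells, ideally under 10%, passaging in exponential phase as necessary.

**2. How should you plate a contaminated culture, and why?**

Use dilute spots on a filter above live helpers. Pour-plate colonies often carry contaminants forward, while this arrangement cleans up several Synechococcus strains, though it isn't proven superior to pour plating or liquid dilution.

Make 0.3% low-melting-point agarose in seawater with Pro99 nutrients, 1 mM fresh sulfite and 6 mM bicarbonate. At 35°C, introduce Henriciella at 100,000 cells/mL and pour. After setting, apply a 47 mm, 0.2 µm polyethersulfone filter and immediately pipette twelve 10 µL spots at 125 cyanobacteria/mL. Set up separate controls with denser spots, up to undiluted, and a pour plate.

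Leave the spots under laminar flow for 30–60 minutes, until completely dry. Seal and incubate upright in the light for four to six weeks, expecting dense spots within two. The dry surface might immobilize contaminants, or purity might chiefly reflect dilution with the helpers held apart.

**3. Which colony do you keep, and what if none qualifies?**

Transfer many colonies from the most dilute spots, where single-cell origins are likely, into 200 µL Pro99 apiece. Put 20 µL of each into 180 µL marine broth. Keep broth-negative picks that also pass cytometry once grown and again after expansion.

Replate dirty picks, since round two can succeed. If only dense spots or the pour plate grow, a different helper, ideally from the fjord culture, is an unproven but sensible next attempt. If that fails, or nothing grows anywhere, change to liquid dilution.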